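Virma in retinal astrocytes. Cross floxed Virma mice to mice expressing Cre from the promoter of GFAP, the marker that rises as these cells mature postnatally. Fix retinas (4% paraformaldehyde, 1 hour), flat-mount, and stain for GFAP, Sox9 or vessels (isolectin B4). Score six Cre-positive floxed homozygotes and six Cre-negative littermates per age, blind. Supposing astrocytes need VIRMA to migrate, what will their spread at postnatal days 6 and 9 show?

The timing of Cre matters here. Retinal astrocytes leave the optic nerve head before birth as precursors with little GFAP, and cover most of the retina within the first few postnatal days. A driver that follows maturation will delete Virma in many cells after most of that journey, and existing protein and methylated transcripts must then decay. Spread at days 6 and 9 will therefore probably look close to normal, with Sox9-positive cells reaching the periphery in both groups, even though migration needs VIRMA. GFAP-Cre lines differ in onset, so check VIRMA loss at the migrating front at birth. If it is incomplete, use an earlier driver active in Pax2-positive precursors.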